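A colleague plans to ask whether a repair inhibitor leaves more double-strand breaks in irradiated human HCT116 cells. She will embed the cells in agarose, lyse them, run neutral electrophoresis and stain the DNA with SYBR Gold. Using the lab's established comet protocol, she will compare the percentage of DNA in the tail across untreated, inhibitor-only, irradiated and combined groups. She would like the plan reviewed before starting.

Broken DNA migrates out of a lysed nucleus more readily than intact DNA, and a neutral comet assay measures that movement. The stain is applied afterwards and simply shows where the DNA went.

Counting breaks by fluorescence does raise a labelling question when TdT is used to attach a bulky dye-dUTP to DNA ends. In fixed, pre-extracted human cells, that reaction reportedly produces fewer signals when it is shortened or given more natural dNTPs. Since the lost signals may or may not be breaks, those reaction conditions have to be chosen by how much signal damage adds.

Her plan contains no TdT and no nucleotides. A comet's tail is formed by electrophoresis, so there is no end-labelling reaction to adjust, and she can follow the ordinary procedure.

1. Treat all four groups in parallel, and give them the same recovery time after irradiation.
2. Harvest gently and keep the cells cold, to limit handling damage and further repair.
3. Embed them in low-melting-point agarose, sparsely enough that comets will not overlap.
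4. Lyse all slides for the protocol's usual time, and equilibrate them in neutral running buffer.
5. Run slides from every group together, because voltage, time and temperature affect migration.
6. Stain with SYBR Gold, and image at one exposure that does not saturate the heads.
7. Score the usual number of comets on coded slides. Calculate percentage tail DNA as 100 times tail intensity divided by whole-comet intensity.
8. Repeat with independent cultures, and treat each experiment as one replicate.
9. Compare the combined treatment with irradiation alone, using the untreated and inhibitor-only groups to show the baseline and any effect of the drug by itself.

The controls suit the question, and the measurement suits the assay. The plan is approved as written, and she should go ahead with the established protocol.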